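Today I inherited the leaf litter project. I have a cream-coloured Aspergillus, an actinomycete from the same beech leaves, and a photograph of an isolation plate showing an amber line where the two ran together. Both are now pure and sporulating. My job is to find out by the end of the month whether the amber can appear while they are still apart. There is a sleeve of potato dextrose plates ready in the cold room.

Those plates are tempting, but what would a blank one tell me? The fungus would form a felt, and a real signal might be spread over too many cells to show. Ordinary minimal agar would still grow it thickly. Above all I need sparse hyphae, so the ground they cross must have no added carbon or nitrogen.

I'll pour agar with just 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre and bore two 15 mm wells. I don't know the right gap, so I'll try three. The fungus gets minimal agar in its well, with 1% glucose, 10 mM nitrate and any supplements. The actinomycete gets M79 agar at pH 7.2, for which a litre takes 10 g glucose, 10 g peptone, 1 g casamino acids, 2 g yeast extract and 6 g NaCl.

Then I'll spot 1 µL of each, with fungal spores at 5 × 10⁶/mL and bacterial spores at 5 × 10⁸/mL, and allow a week at 30°C. I'm looking for amber in the facing fringe only. If it is marginal, I'll cut fungal density again.

Could starvation fool me? I can't assume this isolate behaves well, since the design has little evidence behind it and the dose explanation is unproven. I'll plate it alone too. If it colours or won't leave its plug, the assay doesn't suit it.

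I could also miss fine hyphae bridging the gap. I'll therefore replace the bacterium with 10 µL of sterile-filtered, week-old culture supernatant on a small plate, expecting a fainter tint.

Finally, I need chemistry behind the colour. I'll cut 1 cm squares across both colonies, extract each in 3 mL of 79:1:20 acetonitrile, acetic acid and water, and compare their rankings by absorbance and by LC-MS. I'll use 400 nm if the pigment's spectrum supports it. My conclusion will cover plates only, leaving the forest floor an open question.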